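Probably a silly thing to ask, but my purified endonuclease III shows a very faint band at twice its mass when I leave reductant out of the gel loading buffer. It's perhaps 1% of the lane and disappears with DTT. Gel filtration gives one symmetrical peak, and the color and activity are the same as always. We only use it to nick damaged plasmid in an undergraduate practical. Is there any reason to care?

No, your prep is fine for the practical. The band is almost certainly a trace of disulfide-linked dimer, which is why DTT removes it. It may well form in the gel sample itself, because heating in SDS releases the iron-sulfur cluster and leaves its cysteines free to oxidize. Even if it were present in the stock, 1% would make no noticeable difference to nicking, and the normal color, activity and gel filtration all point to healthy enzyme.

Use 50 to 100 mM DTT in the gel sample if you want a clean picture for the students, and carry on storing and using the enzyme as usual.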